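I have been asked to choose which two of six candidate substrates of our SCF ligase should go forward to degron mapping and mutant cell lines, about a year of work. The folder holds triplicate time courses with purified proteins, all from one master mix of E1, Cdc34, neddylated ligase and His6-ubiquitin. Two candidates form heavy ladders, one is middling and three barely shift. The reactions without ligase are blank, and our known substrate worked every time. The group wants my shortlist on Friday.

The usual move is to take the two heaviest ladders, but that assumes a shared reagent treats every candidate alike. A His6 tag on ubiquitin can strongly suppress modification of one substrate while sparing another of the same ligase. Our known substrate may simply be a spared one, and triplicates would only repeat the bias. I could be about to discard our best candidate, so the shortlist has to come from untagged ubiquitin.

1. I will first run the three faint candidates and a strong one with His6 and untagged ubiquitin side by side, at equal concentrations and with the same E2.
2. Each reaction gets 0.2 µM substrate, 75 µM ubiquitin, 170 nM E1, 0.25 µM Cdc34, 50 nM neddylated ligase and 5 mM Mg-ATP at 30°C, with a matching tube lacking ligase. I will stop aliquots in SDS buffer at 0, 2, 5, 15, 45 and 90 minutes.
3. If only faint candidates improve, the old order was biased. If everything improves similarly, I suspect the tag generally or the stock. If nothing improves, I look at folding, ligase binding, priming modifications and the E2, trying UbcH5b separately.
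4. I will then measure all six with untagged ubiquitin, blotting for each substrate. From the unsaturated, unmodified band U, conversion is 1 − U(t)/U(0).
5. I will rank by initial ligase-dependent conversion rate, since ladder darkness depends on the antibody.

The evidence for this tag effect is thin and qualitative, so I cannot predict whether any of ours are affected or apply a correction factor. The paired reactions will tell me. On Friday I can report that the existing ladders count as positives, but that nobody should drop a candidate yet. Whichever two we choose, regulation in cells will still need its own test.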